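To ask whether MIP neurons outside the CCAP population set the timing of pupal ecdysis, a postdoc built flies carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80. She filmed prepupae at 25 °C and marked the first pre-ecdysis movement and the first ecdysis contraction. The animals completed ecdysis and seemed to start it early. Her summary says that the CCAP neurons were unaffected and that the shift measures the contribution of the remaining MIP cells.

The early switch may be real, but the claim that the CCAP neurons were unaffected does not follow. Gal80 protects a cell only if there is enough of it for the Gal4 present. CCAP-Gal80 leaves MIP-Gal4 partly active in abdominal neuromeres 1–4, in the very neurons that start ecdysis. Animals can switch, even early, despite this leak.

Silencing those neurons stretches a wait of roughly nine minutes beyond an hour, or prevents the switch. Partial silencing should therefore cause delay and could hide some of the acceleration, although that bias is unmeasured. She should revise the experiment as follows.

1. Map the markers by segment. The critical cells in neuromeres 1–4 express CCAP, MIP, allatostatin CC and both bursicon subunits, so several promoters are candidates.

2. Rebuild the flies with Pburs-Gal80 or Burs-Gal80. This is the most important change, because both suppress MIP-Gal4 in those cells. Pburs has the narrower pattern.

3. Account for what is left out. The CCAP/MIP cells in neuromeres 8–9 are mapped as lacking bursicon and should remain silenced. If they need protection, add CCAP-Gal80 as well and validate that untested combination.

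4. Cross each candidate to MIP-Gal4 with UAS-mCD8-GFP. At pupal ecdysis, stain for GFP and CCAP in every relevant segment. Spared cells should show peptide without GFP, and target cells should retain GFP. A test against CCAP-Gal4 is no substitute.

5. Time pre-ecdysis onset to ecdysis onset with each Gal80, without Gal80, and in parental controls. Read differences alongside the images, since either leakage or coverage could produce them.

The preference for bursicon lines rests on qualitative larval staining, which is why her own pupal check matters. CCAP-Gal80 may be adequate if she claims only that the spared cells still function.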